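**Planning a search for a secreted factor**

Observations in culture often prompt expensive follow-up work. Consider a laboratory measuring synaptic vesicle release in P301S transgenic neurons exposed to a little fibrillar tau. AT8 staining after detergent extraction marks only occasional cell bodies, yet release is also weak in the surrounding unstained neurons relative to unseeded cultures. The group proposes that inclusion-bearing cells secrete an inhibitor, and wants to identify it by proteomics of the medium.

The proposal assumes that the surrounding neurons lack pathology of their own. An extracted stain cannot establish this, because detergent can remove diffuse and punctate AT8 signal that seeding has induced across much of the culture.

This pattern has limited support, and results differ among laboratories, so begin with a local pilot. Fix seeded and unseeded cultures in 4% paraformaldehyde, permeabilise only afterwards, and image AT8 with identical, sensitive settings.

Where the cultures are distinguishable, repeat the release assay with this staining, including wild-type cultures with and without seeds. Try thresholds between the 95th and 99th percentiles of unseeded P301S neurons. Working blind, separate inclusion-bearing cells, cells with early pathology, and cells at baseline in the soma and every traceable process. Where AT8 is high regardless of seeding, score inclusions alone by MC1, pFTAA or extraction.

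The decisive comparison is between negative neighbours and unseeded P301S neurons. If the deficit disappears once early-pathology cells are set apart, the case for proteomics weakens considerably. If it persists, a secreted factor remains possible, as do network effects and tau abnormalities that the stain misses.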